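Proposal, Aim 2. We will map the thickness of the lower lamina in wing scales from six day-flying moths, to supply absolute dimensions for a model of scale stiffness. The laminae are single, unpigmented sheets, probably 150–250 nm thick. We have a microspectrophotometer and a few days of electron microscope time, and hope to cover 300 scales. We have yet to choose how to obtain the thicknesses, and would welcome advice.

Review. Absorption by pigment is the usual objection to an optical approach, but these laminae have none.

With so many scales, you will want to infer thickness from spectra, which means letting an idealised model stand in for a direct measurement. Such a model can reproduce the shape of the data while misplacing them all in one direction. A good fit won't reveal this, and replication won't remove it.

Here the model is a uniform film of index 1.56. If moths behave as some butterflies do, it will overstate thickness by roughly a tenth, and your scales will come out too stiff.

In nymphalid laminae, measured peaks and troughs can lie 40–80 nm to the red of those calculated from sections, as though the sheet were 20–25 nm thicker. Neither tilt nor metal coating accounts for this, and the cause is unknown. Results differ among labs, so for moths it is only a suspicion.

Spend your microscope time settling it. Record underside spectra from scales spanning the thickness range, then section those scales. View each edge-on, tilting until the visible face switches from upper to lower, and take at least twelve measurements across three scales of each type. Allow for the objective's illumination cone, fit one thickness offset, and test it on specimens excluded from the fit. If it holds, apply it to all 300.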